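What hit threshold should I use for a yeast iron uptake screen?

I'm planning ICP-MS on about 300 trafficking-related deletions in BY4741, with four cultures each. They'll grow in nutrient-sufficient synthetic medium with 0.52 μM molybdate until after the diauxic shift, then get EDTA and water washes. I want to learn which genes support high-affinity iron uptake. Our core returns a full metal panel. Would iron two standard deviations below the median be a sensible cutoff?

The choice of element matters more than the cutoff. In your setup even fet3Δ and ftr1Δ can look normal for iron, so no iron threshold will reliably recover strains like them. What moves is molybdenum, which climbs by about 20–100%. In ctr1Δ, where uptake lacks the copper it requires, Mo goes up at least twofold.

Remove biomass and plate effects, test against the median of your collection at 5% FDR, and accept a strain if Mo is high or Fe is low or Cu is low. Any one is enough. Nobody has benchmarked that rule against other ways to discover mutants, but it includes the signal those known mutants give. Don't declare a gene irrelevant because Mo is flat, as that happens with some iron- and copper-related deletions.

Your trafficking set may include known vacuolar ATPase mutants. Measure uptake directly in those, and in known mitochondrial mutants, because their Mo may be high anyway.

For the other hits, unrecognized mitochondrial trouble is the main alternative, and neither poor respiration nor an induced iron regulon settles it alone. Score both, add iron-chelator sensitivity and iron or copper rescue, including on glycerol, and pursue the strains whose overall results point to uptake.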